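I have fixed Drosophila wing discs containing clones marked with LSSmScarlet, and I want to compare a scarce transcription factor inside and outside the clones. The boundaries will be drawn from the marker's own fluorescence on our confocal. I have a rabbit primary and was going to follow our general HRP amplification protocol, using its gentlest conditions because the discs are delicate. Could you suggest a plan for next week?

HRP staining normally starts with a peroxide block, and that step can wipe out your clone marker. Even the gentle version, 0.3% for 15 minutes at room temperature, can fully quench LSSmScarlet.

Use a far-red anti-rabbit secondary with no peroxide treatment. Should amplification prove essential, skip the block and test a short tyramide reaction on spare discs. The developing buffer also holds traces of peroxide, and no safe dose is known, so photograph the same clones before and afterwards with unchanged settings. Proceed only if faint clones keep their outlines.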